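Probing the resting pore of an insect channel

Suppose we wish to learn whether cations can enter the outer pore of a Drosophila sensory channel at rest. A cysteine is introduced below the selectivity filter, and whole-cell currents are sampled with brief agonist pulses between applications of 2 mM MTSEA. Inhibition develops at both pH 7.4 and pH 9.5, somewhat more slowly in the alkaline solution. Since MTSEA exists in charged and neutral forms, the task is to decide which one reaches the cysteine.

It is tempting to dismiss the charged form, because its concentration falls tenfold while the rate changes little. That argument assumes τ = 1/(kC). If reagent binds and then waits for the cysteine to become exposed, a better description is

τ ≈ τmin × (1 + K/C),

where C is the active concentration, τmin is the shortest attainable time constant, and K gives half the maximal rate. When C starts at about ten times K, a tenfold drop only doubles τ, roughly. Multiplying the rate by the gain in thiolate is also unsafe, since faster chemistry helps little while exposure is limiting.

First, and most importantly, vary total concentration. Use 2 and 0.1 mM at each pH, so that saturation can be seen independently of pH effects. Continue each exposure for four to five time constants, or longer if no plateau appears.

Second, protect the measurement. Correct rundown by alternating sweeps with and without reagent, assess inhibition after washout to exclude reversible block, and add cysteine to the pipette to capture MTSEA entering the cell.

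Third, calculate the charged fraction, f = 1/(1 + 10^(pH − pKa)), taking pKa as about 8.5. Multiply total concentration by f for the charged form and by 1 − f for the neutral form. Measure pH after adding reagent, because the tenfold drop at 9.5 becomes thirtyfold at 10.0.

Fourth, plot τ against 1/C for each form with an unconstrained intercept. This intercept estimates τmin, and dividing the slope by it gives K. A negligible intercept restores ordinary bimolecular scaling.

Finally, prefer the form that brings every condition onto one rising line in the right order. Order matters because one very dilute point can make a poor model look convincing. Should both forms fail, investigate cysteine ionization, reagent hydrolysis and pH-dependent gating.

The saturation model rests on little evidence, and a good fit does not prove a conformational step. Determine K and τmin afresh at every site.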